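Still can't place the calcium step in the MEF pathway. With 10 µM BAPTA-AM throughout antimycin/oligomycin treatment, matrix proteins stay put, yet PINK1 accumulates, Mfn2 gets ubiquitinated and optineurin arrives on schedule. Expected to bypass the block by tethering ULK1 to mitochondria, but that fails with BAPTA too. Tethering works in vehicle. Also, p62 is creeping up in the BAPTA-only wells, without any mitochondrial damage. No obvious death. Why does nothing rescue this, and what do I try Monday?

My best bet is that BAPTA blocks general autophagy at or after ULK1, as the customary 10 µM can be enough to stall flux. Damage recognition is intact, tethering only bypasses recruitment, and rising p62 without damage suggests that basal turnover is failing too. Nothing here requires a mitochondria-specific calcium step.

On Monday, titrate BAPTA-AM at 0, 2.5, 5 and 10 µM in untreated and antimycin/oligomycin-treated cells, each with and without 100 nM bafilomycin for the last two hours. Flux is normalised LC3-II with bafilomycin minus without. Around 5 µM may spare flux while still inhibiting mitophagy, but that needs checking in MEFs. Keep exposure short and matched across assays, and retest clearance and tethering at a dose with flux close to vehicle.

To locate the block, take mitochondria out of the question by giving 250 nM Torin 1 for two to three hours, with and without 10 µM BAPTA-AM, each with and without bafilomycin. Blot LC3, p62 and phospho-ATG13, and stain parallel coverslips for WIPI2, LC3 and LAMP1.

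Little LC3-II accumulation would indicate an early block, my first suspect. Lost phospho-ATG13 at the ULK1 site, Ser318 in human numbering, would implicate kinase activation, while preserved phosphorylation without WIPI2 puncta would point to PI3P production. High LC3-II that bafilomycin can't increase would suggest a later block in closure, fusion or degradation. LysoTracker on live cells will check acidification. If Torin flux is normal, repeat the staining on tethered mitochondria to find where they stall.

Before calling any of this calcium, check calcium buffering and try a low-affinity BAPTA analogue, since equal inhibition would suggest an off-target effect. If no dose separates mitophagy from bulk flux, stop building rescues and perturb individual calcium sources by knockdown instead.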